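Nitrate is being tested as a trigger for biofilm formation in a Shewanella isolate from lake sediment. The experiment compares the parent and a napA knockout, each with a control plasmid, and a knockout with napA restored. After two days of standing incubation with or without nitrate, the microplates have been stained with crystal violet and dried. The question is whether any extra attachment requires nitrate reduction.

Photograph and score the bottom film and surface ring separately before adding solvent, and run plasmid-free parent and knockout under both conditions.

The reason follows from addition. Suppose bottom and ring each hold one unit of dye, and nitrate triples only the oxygen-limited bottom. The total rises from two to four. If a control plasmid expands the ring to nine units, the same response moves it from ten to twelve, easily mistaken for a nonresponding knockout. Your plasmid may not do this, and the plasmid-free pair lets you find out.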